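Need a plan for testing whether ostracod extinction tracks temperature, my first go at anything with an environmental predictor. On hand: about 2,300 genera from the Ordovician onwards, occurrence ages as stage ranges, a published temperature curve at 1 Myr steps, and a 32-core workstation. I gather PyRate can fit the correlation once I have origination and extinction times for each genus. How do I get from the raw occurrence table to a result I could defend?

I'd estimate the times in PyRate, then fit temperature with PyRateContinuous.py.

Start by resolving synonyms, removing nonmarine and very poorly dated records, and marking living genera as extant. Use extract.ages in the supplied R utilities to make ten replicates with ages drawn within their stage ranges.

Run each with -qShift for preservation by series and -mG for variation among genera. Three seeds per replicate will occupy 30 cores. Start with 50 million iterations, and require ESS above 200 and agreement between seeds, including on preservation rates, since large datasets can stick at different solutions. If the default sampler is too slow, switch to -se_gibbs and drop -mG, because together they can give stable-looking runs that haven't converged. In that case, state that the model ignores preservation differences among genera. Export the times with -ginput after burn-in.

Fit each replicate to the curve, supplied with -c, checking that it covers the whole span in Ma. Use the exponential model, with the linear as a check, and compare against constant rates using marginal likelihoods. Report the pooled extinction coefficient and its 95% credible interval.

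To defend it, repeat with temperature averaged by stage, fit the Palaeozoic and later records separately, and see whether the end-Permian drives everything. Also try around 100 time-shifted curves, because almost any fluctuating predictor can beat constant rates. If sea level or other drivers are serious rivals, use PyRateMBD.py to fit them together. Take one short run through the whole pipeline first.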